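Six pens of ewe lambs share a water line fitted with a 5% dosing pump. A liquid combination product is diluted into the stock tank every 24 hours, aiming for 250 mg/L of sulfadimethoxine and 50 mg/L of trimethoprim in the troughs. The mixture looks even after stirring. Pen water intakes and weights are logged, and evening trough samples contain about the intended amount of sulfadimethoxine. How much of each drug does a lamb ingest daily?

The usual calculation divides the sulfadimethoxine dose by five. Its flaw is the assumption that both drugs travel equally well. Trimethoprim can reach troughs at around a twentieth of target while sulfadimethoxine is near target, even from fresh, even-looking stock containing organic diluent. Precipitation is the probable cause. Tracing the water's route shows what to do instead.

The pump dilutes the stock, so stock concentration = target/pump fraction. Here that means 5 g/L of sulfadimethoxine and 1 g/L of trimethoprim. Solubility tables only flag risk, since delivery can be less than saturation predicts. The stock also stands all day, so test it for 24 hours in the farm's water at barn temperatures.

Next, each drug crosses the pump and pipes, giving trough concentration C = target × R, where R is that drug's own recovery. Two unknown recoveries require two assays, and this is the essential step. Measure both ingredients in the tank and several troughs before every renewal and roughly 1, 4, 8 and 12 hours afterwards.

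Now calculate R = C/target. Plain water in the lines dilutes both drugs, sometimes for 12 hours, so a shared early shortfall suggests filling. A lasting shortfall in one means selective loss. Low tank results place loss in the tank, while normal ones point downstream.

Lambs then drink W litres per kilogram in each interval, so daily dose in mg/kg = Σ(C × W). Without its own C, an ingredient is "not determined". Footnote its nominal dose, warning that delivery may have been far lower.

Retained drug may emerge later. Inspect daily for deposits, flush after treatment and keep sampling, as trimethoprim can linger at least three days.

If R is poor, try weaker stock with a larger pump fraction, or another formulation, and measure again. The evidence is too narrow to supply a standard R. Check plasma before crediting both drugs with effects, since swallowed trimethoprim barely reaches weaned lambs' blood.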